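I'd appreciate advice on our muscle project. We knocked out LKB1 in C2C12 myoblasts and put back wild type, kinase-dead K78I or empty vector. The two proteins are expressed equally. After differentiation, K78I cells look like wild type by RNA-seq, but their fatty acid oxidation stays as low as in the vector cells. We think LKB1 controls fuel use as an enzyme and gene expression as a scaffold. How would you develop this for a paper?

The usual approach treats whatever K78I rescues as kinase-independent, but this mutant reportedly has around one tenth of normal activity. Its failure to restore oxidation does not prove it inactive. In tumors, it can fail to restrain growth while still restoring transcription and anti-PD-1 sensitivity.

Your priority is to make a line expressing inactive D194A at the same protein level and repeat both assays with all four lines.

Blot for phospho-AMPK as well, because residual activity in muscle may differ. Include wild-type lysate diluted into knockout lysate to show that you could see less than 10% of the normal signal.

Then compute (mutant − vector)/(wild type − vector) separately for oxidation and for log expression of clearly LKB1-responsive genes. This measures rescue, which can saturate at low enzyme activity.

If D194A also restores expression, your scaffold model gains support. If it resembles the knockout despite normal localization and STRAD and MO25 binding, transcription probably needs a little catalysis and oxidation needs more. For now, describe K78I as hypomorphic and the split as consistent with different activity thresholds.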